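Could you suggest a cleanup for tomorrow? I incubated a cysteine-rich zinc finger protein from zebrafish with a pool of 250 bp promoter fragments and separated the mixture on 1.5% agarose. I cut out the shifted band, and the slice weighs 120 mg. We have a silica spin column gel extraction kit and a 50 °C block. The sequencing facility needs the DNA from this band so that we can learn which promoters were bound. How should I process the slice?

Most people would reach for the kit and follow its instructions, and that is right here.

The kit routine gives poor yields when the thing being recovered is protein. Protein from melted agarose appears to bind silica and then resist elution, possibly because it oxidizes and crosslinks during heating. That job calls for about 1% DTT or β-mercaptoethanol before melting, a sodium iodide and sodium chloride binding solution, and a denaturing eluent. Your facility wants only the DNA, which has no thiols to crosslink and elutes readily in low salt. Losing the zinc finger protein costs you nothing.

Add the specified amount of dissolving buffer, commonly three volumes, or 360 µL for your slice. Warm it at 50 °C until no gel remains, and add isopropanol if the kit recommends it for short fragments. Spin the solution through the column, apply the supplied wash, and spin again to dry the membrane. Elute in 30 µL of the kit's elution buffer, then measure the DNA with a fluorescent dye assay before submitting it.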